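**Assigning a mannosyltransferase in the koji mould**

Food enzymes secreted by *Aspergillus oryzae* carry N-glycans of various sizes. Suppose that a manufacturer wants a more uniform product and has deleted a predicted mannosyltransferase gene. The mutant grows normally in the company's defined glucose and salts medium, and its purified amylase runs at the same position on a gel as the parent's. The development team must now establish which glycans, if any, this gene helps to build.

A deletion can remove only what the parent is making. In the related *A. fumigatus*, Och1-dependent glycans appear in Sabouraud broth but are undetectable in minimal medium, probably because expression depends on the medium. Choosing a medium for its clean background can therefore erase the difference of interest. Whether *A. oryzae* behaves similarly must be tested.

1. Pilot the parent in several media, including the defined one, and look for glycans that appear in only some. This choice matters most. One candidate is Sabouraud broth, containing 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. It avoids yeast extract, a source of foreign mannoproteins.
2. Complement the mutant with the gene under a constitutive promoter such as *gpdA*. This positive control shows what the enzyme can make, although it may overstate natural amounts.
3. Grow all three strains in the most promising complex medium and in defined medium, at a time and temperature suited to the mould.
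4. Use a single batch of each medium, and process an uninoculated portion. Foreign glycans should appear in this blank and in the mutant as well.
5. Release and profile N-glycans from total secreted protein. An unchanged amylase band is inconclusive, since it represents one protein under one condition.
6. Locate the cores with Man5GlcNAc2 to Man9GlcNAc2 standards, and search for additional peaks, continuing far beyond Man9.
7. Attribute a peak to the enzyme when it is present in the parent, missing from mutant and blank, and restored by complementation. Confirm its structure by mass spectrometry and mannosidase digestion, because migration establishes neither composition nor linkage.

Extra peaks confined to the constitutive strain indicate a working enzyme that is probably uninduced, so try further media. When all three strains agree, measure expression and consider redundancy before dismissing the gene.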